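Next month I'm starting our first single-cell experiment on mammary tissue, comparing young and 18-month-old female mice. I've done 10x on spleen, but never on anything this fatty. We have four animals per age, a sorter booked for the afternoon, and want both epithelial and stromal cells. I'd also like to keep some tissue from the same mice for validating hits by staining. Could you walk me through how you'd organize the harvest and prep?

Process two young and two old mice on each of two mornings, after a practice run. Record estrous stage and exclude masses. Fix one fourth gland flat in formalin for 24 hours for staining. Pool the other with the thoracic glands, removing lymph nodes and keeping animals separate.

Mince and digest in DMEM/F12 with about 2 mg/ml collagenase and 100 U/ml hyaluronidase, shaking at 37°C for 60 to 90 minutes. Spin at 400 g, discard the fat and change tubes. Lyse red cells, treat briefly with trypsin, then dispase and DNase, and filter at 40 µm.

Sort live singlets through a 100 µm nozzle, using EpCAM and CD45 to rebalance populations if needed. Aim above 85% viability and load promptly. Adipocytes will be lost, so freeze spare tissue for nuclei.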